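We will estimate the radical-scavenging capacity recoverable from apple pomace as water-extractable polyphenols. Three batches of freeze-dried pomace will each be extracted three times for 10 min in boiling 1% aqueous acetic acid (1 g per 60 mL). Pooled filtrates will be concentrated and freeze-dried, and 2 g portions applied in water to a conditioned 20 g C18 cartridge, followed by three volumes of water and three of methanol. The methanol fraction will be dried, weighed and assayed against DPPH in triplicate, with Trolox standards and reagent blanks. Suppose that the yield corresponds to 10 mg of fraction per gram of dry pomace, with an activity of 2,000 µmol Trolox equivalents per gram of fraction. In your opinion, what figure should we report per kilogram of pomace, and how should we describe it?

Let's start with what DPPH sees. Its purple colour fades when something donates an electron or hydrogen atom, whether or not that donor is a polyphenol. If our pomace had no polyphenols, what would give a signal? Sugars, pectin and malic acid barely react, and they mostly leave in the water wash, along with any ascorbate that survives boiling. Acetic acid is removed by drying and washing. Browning products could be retained and react, but freeze-drying and short, dilute, acidic boils should make few. We would expect very little activity, whereas 2,000 µmol per gram is about half that of pure Trolox by weight. Trace contaminants could hardly supply that, while apple phenolics readily could. Their own colour near 517 nm should be slight at assay dilution.

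Next, could we be washing much of the activity off the cartridge? That would need overloading or poor retention. If roughly a quarter to a half of the pomace dissolves, each 2 g load represents 4 to 8 g of pomace and carries 40 to 80 mg of retained material. That is at most 0.4% of the sorbent mass, against a typical capacity of a few percent. Phloridzin, quercetin glycosides and flavanols hold well on C18 from water and elute in methanol, and the extract's own acidity helps retain chlorogenic acid. Some very polar or polysaccharide-bound phenolics may pass through, but that is unlikely to undermine a figure defined by what we recover.

So we multiply 10 g of fraction per kilogram by 2,000 µmol per gram and report 20,000 µmol, or 20 mmol Trolox equivalents per kilogram of dry pomace. We should describe it as the DPPH radical-scavenging capacity recovered in the C18-purified polyphenol fraction of a hot, acidified water extract.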